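Can a reagent do its job and still give the wrong answer? Valinomycin collapses the voltage across a vesicle membrane, which should speed an enzyme pushing charge against it. But it can also inhibit a nitric oxide reductase directly, cancelling the gain, so the enzyme appears electrically neutral. A treated sample reports everything that the treatment does.

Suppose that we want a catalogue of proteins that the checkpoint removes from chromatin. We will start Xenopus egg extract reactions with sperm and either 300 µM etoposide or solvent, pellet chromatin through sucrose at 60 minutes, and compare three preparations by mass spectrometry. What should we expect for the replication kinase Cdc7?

Every difference will receive one explanation, although a drug present from the outset can also change how the sample forms. Checkpoint activation is the intended action, like voltage collapse, and impaired nuclear assembly is the unintended one. Here the extra action would create a hit instead of hiding one, and it can be avoided by rescheduling instead of changing reagents.

Cdc7 may well appear depleted and be wrongly catalogued. Etoposide can trap topoisomerase II on decondensing sperm and stunt the nuclei, which bind less Cdc7, probably through poor import. This loss is checkpoint-independent.

Because other laboratories' results are mixed, first compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, by microscopy and Cdc7 blotting. Loss that persists in caffeine should stay off the list. For the catalogue, add etoposide about 30 minutes after sperm, once nuclei have formed, and verify that it still activates the checkpoint.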